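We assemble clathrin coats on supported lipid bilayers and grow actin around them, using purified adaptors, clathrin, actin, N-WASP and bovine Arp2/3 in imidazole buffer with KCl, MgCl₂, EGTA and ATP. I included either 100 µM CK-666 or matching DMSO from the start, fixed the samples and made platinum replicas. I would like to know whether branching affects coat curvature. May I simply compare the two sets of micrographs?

Yes, the direct comparison is appropriate. CK-666 needs extra care when it is given to cultured mammalian cells in 2–10% serum, where many branched networks survive and can conceal a role for Arp2/3. Those experiments call for low serum and a starved vehicle control. Your reaction consists of purified components in a defined buffer, so there is no serum to interfere, and your conditions can stay as they are.

Code the images so that you are blind to treatment, and choose fields by a fixed rule. Count branch junctions per length of filament as the ordinary check that the inhibitor worked. Adding it at the start was sensible, since it blocks new branches and does not dismantle existing ones. You should still see unbranched filaments.

Then classify coats as flat, domed or spherical and measure their areas. Compare drug with vehicle within each preparation, treating independently assembled bilayers as your replicates. If branching falls sharply while curvature holds steady, report that curvature shows no detectable dependence on branching in this reconstituted system.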